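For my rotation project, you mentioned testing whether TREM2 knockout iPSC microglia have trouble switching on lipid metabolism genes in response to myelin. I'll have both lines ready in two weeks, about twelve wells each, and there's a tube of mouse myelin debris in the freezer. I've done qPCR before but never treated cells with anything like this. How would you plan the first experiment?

I'd keep it to one dose and one time point, with and without myelin. For each line, use four untreated wells and four given 20 µg/mL myelin protein for 24 hours. Save the other four for uptake, since knockouts may respond less simply because they eat less. That doesn't hold in every line, so check yours.

- Check the myelin's concentration by BCA and, if possible, test for endotoxin. Resuspend it through a fine needle and freeze single-use aliquots.
- Add it in a half medium change, treating controls identically with vehicle. Avoid serum, which brings its own lipids.
- Photograph the cells, wash gently with PBS and lyse in the well. Around 100,000 cells is enough with a low-input RNA kit.
- Measure ABCA1, ABCG1, APOE, LPL and PLIN2, plus IL1B for inflammation and two reference genes. Test your human primers while you wait.
- For uptake, give three wells pHrodo-labeled myelin and image after two to four hours. Pretreat the fourth with 10 µM cytochalasin D before feeding, as a negative control.

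Compare each line's induction over its own baseline, and plot the baselines too, as they may already differ. If wild type barely responds, try a dose range and 48 hours next. If knockouts take up less, confirm with a pH-insensitive label, then repeat with doses that give both lines the same internal load. Weaker induction at matched load supports a defect after uptake. Treat this as a pilot, then repeat across three independent differentiations and test for a genotype by treatment interaction.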